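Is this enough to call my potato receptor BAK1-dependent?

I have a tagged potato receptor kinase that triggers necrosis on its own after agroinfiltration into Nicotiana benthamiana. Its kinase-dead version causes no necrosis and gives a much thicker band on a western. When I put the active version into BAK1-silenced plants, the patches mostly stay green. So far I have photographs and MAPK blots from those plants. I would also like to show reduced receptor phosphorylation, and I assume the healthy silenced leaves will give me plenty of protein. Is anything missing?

**Accepted answer**

You are missing the receptor level in the silenced leaves, and it may be lower than you expect. Your kinase-dead mutant still has its partners around it. Silencing takes a partner away, and partners can support accumulation independently of catalysis. SOBIR1 behaves like this: disabling its kinase raises its level, whereas silencing BAK1 lowers it. Your green patches might just contain too little receptor.

1. Infiltrate silenced and control plants, including P19, and harvest at about 40 hours, before collapse. Immunoprecipitate from equal total protein, since crude extract may show nothing. If the receptor holds steady or rises, this worry disappears. If it falls, your phenotype is confounded, and the band may be too faint for phosphorylation work.

2. Move to unsilenced plants. Co-express your receptor with a neutral control, wild-type BAK1, BAK1 D416N or BAK1 C408Y, leaving BAK1 untagged. Both mutants compete with the native protein. D416N is kinase-dead, while C408Y impairs immunity but keeps most kinase activity. Start at OD600 0.5 per construct and 1 for P19.

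3. Pull down the receptor and stain the gel with Pro-Q Diamond, followed by Sypro Ruby. Divide the receptor's Pro-Q intensity by its Sypro intensity and set the neutral control to 100%. Your kinase-dead receptor shows how much staining is background.

4. Verify that receptor amounts are comparable across treatments, and adjust the inoculum if they differ. At matched levels, less necrosis and a lower ratio than with wild-type BAK1 support a signalling role. This is the comparison your claim should rest on.

5. Try the variants on a ligand-triggered response, such as Cf-4 with Avr4, to see whether the requirement extends beyond autoactivity.

The SOBIR1 precedent is one overexpressed receptor in one host, so measure your own. Also, don't call a drop destabilisation until you have checked receptor transcripts and an unrelated membrane protein. Those stunted plants might express transgenes poorly.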